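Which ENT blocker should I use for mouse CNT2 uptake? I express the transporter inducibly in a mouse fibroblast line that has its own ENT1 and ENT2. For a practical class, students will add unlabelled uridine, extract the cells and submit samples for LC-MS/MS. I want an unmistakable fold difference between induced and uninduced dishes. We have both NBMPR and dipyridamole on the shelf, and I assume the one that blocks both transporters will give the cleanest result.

Try 50 nM NBMPR first. Broader blockade with dipyridamole can inflate uninduced uridine readings proportionally more than induced ones, shrinking your fold difference. Mass spectrometry includes the cells' own uridine, which may become trapped. That mechanism is unconfirmed, and mouse cells may behave differently from human ones.

Before class, compare NBMPR, 5 µM dipyridamole and no inhibitor, each with substrate-free blanks to reveal retention. Pick the largest induced/uninduced ratio, leaving blanks unsubtracted. Retest if you change substrate or transporter, because with gemcitabine and CNT3, dipyridamole can come out best.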